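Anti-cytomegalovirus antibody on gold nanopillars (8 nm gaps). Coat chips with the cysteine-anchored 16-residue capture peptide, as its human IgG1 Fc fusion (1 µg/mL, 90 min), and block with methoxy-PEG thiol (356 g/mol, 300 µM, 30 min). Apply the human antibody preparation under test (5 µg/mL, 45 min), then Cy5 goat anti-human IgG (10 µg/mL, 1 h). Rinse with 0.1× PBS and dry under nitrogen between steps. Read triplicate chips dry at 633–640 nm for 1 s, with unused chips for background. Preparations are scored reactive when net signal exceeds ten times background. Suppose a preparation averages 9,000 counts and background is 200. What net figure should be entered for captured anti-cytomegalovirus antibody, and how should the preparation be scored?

The arithmetic gives us 9,000 minus 200, or 8,800 counts, well above the 2,000 cutoff. Before entering that, let's trace what the Cy5 antibody can bind.

It might stick to the peptide or to gaps in the blocking layer, and the gold would enhance that fluorescence. The PEG thiol should limit adsorption to gold, though, and we have no particular reason to expect strong binding to a short peptide.

There is a much stronger route. We coated the chip with a human IgG1 Fc fusion, and our detector is anti-human IgG. Unless it is specifically Fab- or light-chain-directed, it will recognise that Fc. Every accessible capture molecule can therefore bind dye without any test antibody, and 10 µg/mL for an hour is ample to label them. Since capture molecules probably outnumber captured antibodies, this could account for most or all of the 9,000 counts. Unused chips have seen neither fusion nor dye, so subtracting them removes none of it.

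We should enter no net figure for captured antibody and score the preparation as uninterpretable, because a negative preparation would probably also pass this cutoff. To measure the offset, we run coated, blocked chips with detector but no test antibody, and others with nonreactive human IgG at 5 µg/mL. To fix the assay, we use the peptide without human Fc, or a detector specific for human Fab or light chains with no Fc reactivity, then reset the cutoff against the fully processed negative control.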